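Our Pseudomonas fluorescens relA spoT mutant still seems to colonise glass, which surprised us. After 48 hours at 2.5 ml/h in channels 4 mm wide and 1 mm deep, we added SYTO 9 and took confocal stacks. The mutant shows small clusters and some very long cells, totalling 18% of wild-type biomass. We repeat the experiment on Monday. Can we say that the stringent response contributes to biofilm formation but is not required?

Cells need not be attached or alive to appear in such stacks. Your flow exerts only about 1 mPa, so that 18% could be largely sediment, concealing a near-complete defect. On Monday, use spare wild-type channels to find a faster flow and duration that clear drifting cells without tearing the biofilm. Flush all channels identically with warm medium, comparing fields before and after. Then stain at growth flow with SYTO 9 and propidium iodide, especially checking those filaments. Say "not required" only if viable clusters remain attached.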